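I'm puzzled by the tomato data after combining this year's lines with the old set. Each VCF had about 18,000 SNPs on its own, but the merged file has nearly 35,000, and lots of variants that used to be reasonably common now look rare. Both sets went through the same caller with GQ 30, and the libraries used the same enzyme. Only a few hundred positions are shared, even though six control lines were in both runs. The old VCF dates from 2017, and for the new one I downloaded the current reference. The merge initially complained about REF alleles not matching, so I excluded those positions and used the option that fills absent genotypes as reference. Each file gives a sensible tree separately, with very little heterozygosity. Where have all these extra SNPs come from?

Almost certainly, the two VCFs use different versions of the tomato reference, so the same SNPs are being counted twice at different coordinates. A 2017 file probably used SL2.50 or SL3.0, and your download is likely SL4.0 or later. That explains the REF mismatches and tiny overlap. Filling absent genotypes as reference then gave each set invented calls at the other's sites, making common variants look rare.

1. Discard the merged file, and confirm the cause by comparing reference names and chromosome lengths in the original headers.
2. If you have the old reads, realign them to the current reference and call both sets together. This is the best fix, and reads can also be recovered from BAMs.
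3. Otherwise, lift the old VCF over with Picard LiftoverVcf or CrossMap. Without a chain file, map about 100 bases either side of each SNP to the new assembly and keep unique hits. Check REF alleles with bcftools norm, without forcing them to match.
4. Merge with absent genotypes left as missing, and use sites called in both sets for combined analyses.

Expect the overlap to rise into the thousands. Each of your six controls should pair with itself in the combined tree, with roughly 98% agreement or better. Don't rely on the few hundred positions shared now, since some may match by coincidence.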